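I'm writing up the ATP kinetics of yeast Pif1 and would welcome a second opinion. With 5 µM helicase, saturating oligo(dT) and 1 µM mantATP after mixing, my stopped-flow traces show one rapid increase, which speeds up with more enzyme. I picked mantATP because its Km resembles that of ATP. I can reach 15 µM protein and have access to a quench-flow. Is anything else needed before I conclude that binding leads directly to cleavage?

That conclusion could delete a real step from your mechanism. A conformational change may brighten the label, but if cleavage and release follow promptly, escaping mantADP dims it at the same observed rate.

After fast binding, the remaining amplitude is about fD × ΔFD − fT × ΔFT. Each f is a bound fraction and each ΔF an enhancement over free nucleotide, for the diphosphate (D) and initial triphosphate (T) complexes. A low fD can make this zero or negative, and your Km does not tell you fD. Put most of your effort into the first three steps.

1. Get mantADP and alternatives such as deac-aminoADP. Measure their binding to Pif1-DNA at several concentrations and fit kobs = kon[diphosphate] + koff. Confirm the imprecise intercept with an unlabeled ADP chase, then calculate Kd = koff/kon.

2. Work out fD ≈ [E]/([E] + Kd). If Kd were 10 µM, you would currently retain only a third. A Kd of 1.5 µM with 15 µM enzyme would retain about nine-tenths.

3. Adopt the label with the highest retention, provided Pif1 hydrolyzes its triphosphate and binds it several times faster than the next step. Use 15 µM enzyme, no more than 3 µM nucleotide, and saturating DNA.

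4. Run its diphosphate under those same conditions. Reaching the same final fluorescence supports a common product complex.

5. Follow cleavage by quench-flow and phosphate release with a biosensor. If both keep pace with a slow fluorescence phase, the limiting step could be cleavage or something earlier.

6. Separate those possibilities with ATPγS carrying your chosen label, after showing that it is barely hydrolyzed during the recording. A remaining slow phase favors a change before cleavage. Its rate should saturate with enzyme, and it should persist with a single-isomer label.

A phase seen with only one dye does not prove masking, since dyes may report different motions. If none of the products binds tightly enough, fit release explicitly and describe the intermediate step as unresolved.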